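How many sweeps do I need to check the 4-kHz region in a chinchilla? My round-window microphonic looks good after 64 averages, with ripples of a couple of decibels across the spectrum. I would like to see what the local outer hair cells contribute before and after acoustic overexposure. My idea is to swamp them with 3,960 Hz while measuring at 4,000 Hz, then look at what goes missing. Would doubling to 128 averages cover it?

For the same signal-to-noise ratio, you would need about 8,000 per condition. Your added tone acts where the 4-kHz traveling wave peaks. Phase turns so fast there that the cells' currents nearly erase each other at the electrode, and the missing piece is around 18 dB below the total. A piece that small is enough to cause your ripples.

For a piece D dB down, multiply your averages by 2 × 10^(D/10), which is about 125 here.

There is a cheaper way. Make 4,000 Hz the swamping tone, at 55 dB SPL, and measure a 1,900-Hz tone played at 30 dB SPL through a separate speaker. Subtract the two-tone complex amplitude from the single-tone one at 1,900 Hz. The lower tone drives your target cells almost in step, so the result is only about 8 dB down and needs roughly 800 averages.

Don't simply keep measuring at 4,000 Hz and raise the other tone to 8,400 Hz, because that tests the 8,400-Hz place.

These estimates rest on few animals, so try several neighboring frequencies first. Below 2 kHz, watch for steep phase slopes, which suggest neural contamination.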